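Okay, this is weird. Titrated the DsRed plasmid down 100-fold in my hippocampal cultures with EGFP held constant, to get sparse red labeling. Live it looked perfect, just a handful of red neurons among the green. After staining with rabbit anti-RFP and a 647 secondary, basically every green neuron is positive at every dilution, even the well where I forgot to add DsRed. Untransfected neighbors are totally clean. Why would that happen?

The likeliest explanation is that your anti-RFP is binding EGFP. The well you forgot is the perfect control: it has no DsRed, yet it stains, and only in neurons expressing EGFP. Constant EGFP also explains why the titration made no difference. Bleed-through from EGFP into the 647 channel is very unlikely.

These are the causes I'd consider, in order:

1. The primary cross-reacts with EGFP. The two proteins share a fold, and some RFP polyclonals recognize both, which shows up readily at transfection levels. Switch to a monoclonal or another antibody verified not to bind GFP, and test it on EGFP-only neurons. Further dilution may help, but could cost you the dim DsRed cells.

2. If you also used anti-GFP, the 647 secondary may be detecting it. That is guaranteed if both primaries are rabbit, and possible with a poorly adsorbed secondary. Use chicken anti-GFP and a highly cross-adsorbed anti-rabbit.

3. DsRed plasmid may have contaminated the EGFP prep or a shared mix, with staining revealing levels too low to see live. This is less likely, especially if the forgotten well had no red neurons live. A fresh, verified EGFP prep fixes it.

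To separate these in one round, transfect coverslips with your current EGFP and with an independent prep, and stain both with only anti-RFP and the 647 secondary. Give another coverslip your full stain minus anti-RFP. Signal with both preps means primary cross-reactivity, signal with only yours means contamination, and signal without anti-RFP implicates the secondary.

Your sparse labeling may well have worked. Native DsRed usually survives formaldehyde, so image your existing coverslips with 561 nm excitation and you may still find the original handful of neurons. Keep in mind that cotransfected plasmids tend to enter the same cells, so dilution also produces dim red neurons that a good antibody will reveal. For sparse but bright labeling, use a Cre-dependent tdTomato at a normal dose and titrate a Cre plasmid down, starting around 1:100 to 1:1000.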